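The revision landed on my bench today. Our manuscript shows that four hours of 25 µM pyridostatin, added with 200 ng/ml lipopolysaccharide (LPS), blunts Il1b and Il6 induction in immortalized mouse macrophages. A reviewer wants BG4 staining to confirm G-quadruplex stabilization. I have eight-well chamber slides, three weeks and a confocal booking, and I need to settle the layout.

My instinct is to reproduce the cytokine conditions, but that could hand the reviewer a misleading negative. LPS added with or ahead of pyridostatin can cancel the gain in nuclear BG4 staining, although the combination still shuts down cytokines. Nobody is sure why. Stabilization might stop transcription and so remove the single-stranded DNA that quadruplexes form from. Whatever the reason, my main panel must be pyridostatin against vehicle with no LPS in either well.

First, I will verify viability at 25 µM with LPS present. Higher doses can become toxic in combination even when cells tolerate the ligand alone, so I won't raise the dose for a brighter picture.

Second, I will give the same cell line 25 µM pyridostatin or vehicle for four hours, then fix, stain and image everything with identical settings.

Third, I will outline the nuclei and measure BG4 intensity in each. Each of three independent experiments gives me one number, the treated mean over the vehicle mean. I am looking for that number to stay above one.

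Fourth, since I have spare chambers, I will include LPS alone and simultaneous treatment. The disappearance has a narrow evidence base, a single macrophage line, and these wells will tell me whether ours shares it. I can interpret a flat result there only beside the ligand-only well.

Fifth, if the reviewer insists on increased signal in activated cells, I will give pyridostatin a four-hour head start, since an established increase can survive LPS. That arm needs its own vehicle pretreatment and cytokine measurements. It also lengthens drug exposure, so I will stain for γH2A.X to check DNA damage.

If the main panel is positive, our reply will say that this dose stabilizes quadruplexes in our cells. I cannot claim from it that they remain elevated during co-treatment or cause the drop in Il1b and Il6.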